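Dear student,

Whenever unlike candidates compete under one condition, part of what you measure is how well that condition suits them.

Consider making protein in yeast extract. If the extract has been desalted, creatine phosphate seems a better fuel than fructose bisphosphate. In crude extract the order can reverse, probably because desalting removes small molecules needed to burn the sugar. A routine preparation step picks the winner. Now to your project.

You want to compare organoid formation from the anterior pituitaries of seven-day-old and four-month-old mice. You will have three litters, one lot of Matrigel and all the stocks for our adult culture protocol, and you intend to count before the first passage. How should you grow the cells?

You too have unlike candidates, and a protocol that grew up around one of them. Adopting it could handicap the other. Our adult medium is your desalted extract: it suppresses neonatal outgrowth, so you could conclude that age hardly matters. Here, though, the trouble seems to be surplus, possibly because pups' stem cells supply several factors themselves, and the remedy is to take things out.

Grow half of each preparation in complete medium. Give the other half our serum-free base with just RSPO1, EGF, SB202190 and cholera toxin at the usual doses. Do this for three independent preparations per age, at 10,000 cells per dome. Neonatal yield should climb steeply. Confirm that adult yield holds, then make the reduced medium your main comparison.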